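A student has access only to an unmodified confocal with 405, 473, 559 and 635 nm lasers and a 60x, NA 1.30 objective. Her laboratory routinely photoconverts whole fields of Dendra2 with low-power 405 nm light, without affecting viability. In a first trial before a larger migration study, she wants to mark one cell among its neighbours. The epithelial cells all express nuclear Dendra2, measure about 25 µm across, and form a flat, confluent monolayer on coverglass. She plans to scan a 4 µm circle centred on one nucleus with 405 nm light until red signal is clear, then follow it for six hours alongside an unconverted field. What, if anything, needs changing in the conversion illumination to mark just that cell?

Red signal will report any Dendra2 that has absorbed enough converting light, whether or not it was in focus. The pinhole only restricts detection, so I need to consider where the whole 405 nm cone goes.

At NA 1.30, the extreme rays travel through cytoplasm at about 70° to the axis. At 5 µm above or below focus, they reach roughly 14 µm sideways, or 16 µm including the scan radius. Neighbouring nuclei should be centred about 25 µm away, with their near edges at around 20 µm. Even the cone's thinly spread margin should miss them. Cells stacked above or below would be a problem, but this is a flat monolayer. Scatter through coverglass and one cell layer should deliver only a tiny fraction of the target dose, and she stops once red is clear.

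Could the intended mark be too faint? The circle covers only part of the nucleus, so mobile protein will spread and dilute the signal, but it stays within that cell. The cone also converts through the nuclear depth. Red Dendra2 is stable, and I expect it to last six hours unless its fusion partner turns over rapidly, which this trial would reveal directly. A division would pass the label to the daughters.

Damage also seems unlikely. Conversion depends mainly on local dose, so reaching clear red should take an exposure comparable to that already tolerated across whole fields, over a much smaller area. Repeated 473 nm imaging could cause slight conversion elsewhere, but the unconverted field followed alongside would show that.

None of this calls for different illumination. She should go ahead with the 4 µm circle and low-power 405 nm light as planned.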